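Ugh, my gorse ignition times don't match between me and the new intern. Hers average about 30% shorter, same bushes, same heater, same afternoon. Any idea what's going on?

My bet is that you're picking different material. Gorse holds dead spines among the green, and a little more dead stuff or finer tips could easily give 30%. Next is loading, since a sprig sitting higher or nearer the heater gets more heat. Then there's timing, if she starts later or stops at first glow while you wait for flame.

To find out, each cut ten sprigs, swap half, and take turns testing them on video. If the gap follows the cutter, it's selection. If it follows the tester, score each other's videos: a gap that disappears was timing, and one that stays is loading. Taking turns also cancels heater drift and samples drying.

Then agree on shoot type, length and mass, use a height gauge, and time to sustained flame.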